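In same-size silicone matrix vaginal rings worn for about 18 days, raising the progesterone loading from 375 to 1500 mg leaves the amount released almost unchanged. Over that range, release roughly triples in a sink test, which uses a solvent that readily dissolves the drug. Scaling by that test, or by loading, therefore overpredicts delivery. Loading still matters lower down: 125 mg rings release less.

The likely explanation is that poorly soluble progesterone saturates the small volume of vaginal fluid.

To check for a ceiling, use a few rings at two loadings at least twofold apart, worn equally long and far from depletion. Calculate release as loading minus residual drug, then compare the ratio of released amounts with the sink-test ratio. If the ratios match, scaling worn amounts by the sink test is reasonable in that range. If the worn ratio is near 1 while the sink test separates the loadings, calibrate each loading separately. If it falls between, calibrate each and add another loading. Overlapping release curves in water cannot replace this check, because a closed vessel can saturate when the body does not.

This calibration is workable, though not known to be better than alternatives:

1. Measure release in 250 mL of 60/40 isopropanol/water at 37 °C and 120 rpm for 15 days, sampling at least daily with medium replacement. Include samples at 1, 2, 4, 6, 7 and 8 hours to capture the initial burst.
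2. Fit cumulative release as P(t) = P0 + A(1 − exp(−αt)) + B(1 − exp(−βt)), where P0 is the burst, A is the fast pool, and B = loading − P0 − A.
3. For each loading, divide both rates, α and β, by (1 + γ), choosing γ to reproduce mean release from worn rings.
4. With at least four loadings calibrated, fit γ against loading with a quadratic, and only interpolate.
5. Feed the slowed release into a population model of serum concentrations. Withhold one intermediate loading, refit and predict it, aiming for errors within 10% for average total exposure and peak concentration.

For these rings, the recipe meets both targets with 375 mg withheld. Peak errors for the fitted loadings are larger, roughly 15–20%.

Whether the ceiling extends to other drugs, polymers, ring sizes, vaginal conditions or implants isn't established, so run the check there, even for soluble drugs.

Keep the sink test for distinguishing loadings in quality control, where it shows no plateau. Before adding drug to deliver more, assay worn rings.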